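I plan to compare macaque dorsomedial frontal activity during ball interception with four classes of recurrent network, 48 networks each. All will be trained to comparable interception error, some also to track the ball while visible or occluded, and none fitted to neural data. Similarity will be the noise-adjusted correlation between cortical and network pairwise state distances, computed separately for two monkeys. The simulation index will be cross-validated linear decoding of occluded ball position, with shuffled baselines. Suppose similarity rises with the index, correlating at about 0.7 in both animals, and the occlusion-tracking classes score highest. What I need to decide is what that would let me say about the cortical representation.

The first alternative to consider is that better networks look more like cortex simply because they solve the task better. To produce a correlation of 0.7, interception error would have to vary substantially and track both the simulation index and similarity. Here the networks are trained to comparable error, so little performance variation is available to do that. Including the residual error as a covariate is an easy confirmation, but it is unlikely to remove the effect.

A second question is whether the relationship is built in. Training on occluded position naturally raises the index, but nothing forces it to raise cortical similarity, because no network sees neural data. Cortex could instead have resembled the networks that intercept equally well with little explicit tracking. The visible-tracking class also helps separate occluded tracking from the general effect of an added training objective. The correlation may largely reflect differences among four classes, so the class comparison should be reported with it, but those differences are the intended manipulation.

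The remaining limit is that pairwise distances describe geometry, which different mechanisms can share. Eye or hand signals that follow the ball could contribute to that geometry. This matters for a claim about how cortex generates or uses the signal, but does not undo the comparison among models.

The result would support saying that, in both monkeys, dorsomedial frontal population geometry is better matched by networks that carry a linearly readable estimate of hidden ball position than by equally successful networks that carry it weakly. That is sound model-comparison evidence consistent with a simulation-like cortical representation. It would not establish that this area computes the estimate itself, uses the networks' mechanism, or is necessary for interception, which would require further experiments such as perturbation during occlusion.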